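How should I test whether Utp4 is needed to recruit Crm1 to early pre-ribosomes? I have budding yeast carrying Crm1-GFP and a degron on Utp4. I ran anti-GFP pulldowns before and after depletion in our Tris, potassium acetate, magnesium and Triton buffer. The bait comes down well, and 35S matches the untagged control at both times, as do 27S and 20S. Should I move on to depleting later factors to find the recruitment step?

**Best answer:** First recover the known cargoes from undepleted cells. Your buffer suits assembly factors but can lose all of Crm1's pre-ribosome associations, so these blots cannot locate recruitment.

Bind and wash in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40, with protease and RNase inhibitors. You need no added Ran. Evidence is limited, so compare both complete buffers on one split extract. Once 27S and 20S exceed background, assess 35S and repeat the depletion.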